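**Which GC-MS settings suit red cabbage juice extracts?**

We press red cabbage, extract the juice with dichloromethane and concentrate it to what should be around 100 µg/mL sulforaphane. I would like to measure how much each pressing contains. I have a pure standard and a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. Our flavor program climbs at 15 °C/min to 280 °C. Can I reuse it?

Add a hold at 150 °C that lasts until sulforaphane has fully eluted. With helium at 1.5 mL/min, start with 1 minute at 60 °C, rise at 10 °C/min to 150 °C and wait 14 minutes, extending if needed. Finish at 20 °C/min to 280 °C for 10 minutes.

Sulforaphane is heat sensitive, and people tend to respond by cooling the inlet and transfer line. However, it passes through those quickly and spends minutes in the column, where an uninterrupted ramp can break it down. A 225 °C inlet split 20:1 should cost under 1%, and a 250–290 °C transfer line is fine.

Run your standard in full scan and display m/z 113, for the product 3-butenyl isothiocyanate, over the whole chromatogram. Product made in the inlet gives a sharp early peak. Product made along the column smears into a hump just before sulforaphane, so the early window can look clean despite heavy loss. A hump means you need cooler elution.

Support for this is limited, and your column may tolerate more speed. Accept a faster program only if it shows no hump and matches the hold's response relative to an internal standard.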